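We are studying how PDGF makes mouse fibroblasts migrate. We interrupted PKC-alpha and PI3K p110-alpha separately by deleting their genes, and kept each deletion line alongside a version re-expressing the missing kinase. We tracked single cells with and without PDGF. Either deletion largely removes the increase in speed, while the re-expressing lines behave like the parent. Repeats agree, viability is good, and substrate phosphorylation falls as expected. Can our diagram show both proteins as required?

Start with how a lost response comes about. Any perturbation can reach the readout by two routes, through its intended target or through something else it changes. The tracks record only the combined result, so assigning the target means excluding the second route.

With drugs, that route can be shared. Go6983 and LY294002 are used against PKC and PI3K, but both reportedly affect L-type calcium channels. If movement needs those channels, one side effect can look like two kinase requirements. Such data call for unrelated inhibitors, activators and direct channel blockers.

Here the genes were deleted, so there is no inhibitor to act on a channel. Restoring each kinase also restores the response, whereas an incidental defect in the line would have persisted. That leaves the intended route, and the ordinary analysis applies.

1. Calculate each cell's speed as path length divided by tracking time, using the same frame interval throughout.
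2. Average within each line, condition and independent experiment. The experiment is the replicate, because cells in a dish share their history.
3. Calculate each line's response as R = mean speed with PDGF − mean speed without it. This separates stimulated movement from basal movement.
4. Calculate the fraction lost as 1 − R(deletion)/R(parent). A value near one means that almost all of the response depends on that protein.
5. Calculate recovery as R(re-expressing)/R(parent), and report both quantities with confidence intervals across experiments. Show the basal speeds beside them.
6. Draw both proteins as required for the full PDGF-induced increase in speed in these fibroblasts.

The two fractions lost need not add up to one, since removing either of two necessary components can abolish a response. For the same reason, these data do not tell you which kinase acts first, so leave their order open.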